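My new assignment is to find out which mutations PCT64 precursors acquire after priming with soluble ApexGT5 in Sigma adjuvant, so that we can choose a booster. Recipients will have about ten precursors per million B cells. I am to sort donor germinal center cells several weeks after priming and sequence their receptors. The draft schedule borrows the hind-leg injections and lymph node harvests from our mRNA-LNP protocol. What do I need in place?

Everything depends on having primed cells to sort, and the borrowed schedule is unlikely to supply them. Intramuscular mRNA primes well at this frequency, but intramuscular soluble trimer in Sigma adjuvant barely recruits the precursors. I could end up with nearly empty plates and wrongly report that the protein cannot start maturation.

The same dose given intraperitoneally brings these cells into long-lived splenic germinal centers and induces specific IgG. That is the regimen I need. Perhaps the apex falls apart in muscle, or perhaps too few precursors meet antigen in the nodes, but neither idea has been tested and my choice is the same under both.

1. I will check the trimer batch and confirm the precursor frequency. A transfer that comes out tenfold low would respond poorly even intraperitoneally.
2. For each mouse, I will dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of Sigma adjuvant, and mix for no less than 25 minutes. All 200 μL goes in intraperitoneally.
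3. I will give a small control group the same batch and dose in muscle, as the protein routes have yet to be compared within one experiment. Each route gets adjuvant-only mice.
4. Around day 13, I will take an early subset and measure donor germinal center cells in spleen and draining nodes, plus epitope-specific serum IgG. If nothing responds, I will recheck the protein and transfer and repeat at roughly 100 precursors per million.
5. Once priming is confirmed, I will keep the remaining intraperitoneal mice until the planned harvest and sort from their spleens.

Any comparison with sequences from mRNA-primed mice will be described as a comparison of complete regimens, since route, tissue and format all differ. I am rewriting the schedule for intraperitoneal priming and will use the splenic sequences to choose the booster.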